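Dear Anjali,

Two nicks, one on each side of a repeated yeast gene, can prompt the cell to add copies. Make both nicks strong, however, and you may gain fewer copies than with one strong and one moderate, possibly because simultaneous breaks prevent useful repair.

Something similar troubles people regrowing tooth enamel on peptide coatings. A highly concentrated mineral bath leaves disordered deposits, probably because it precipitates by itself, while slower artificial saliva lets aligned crystals form. The chemistry is unrelated, but in both cases the most forceful option gives less of what was wanted.

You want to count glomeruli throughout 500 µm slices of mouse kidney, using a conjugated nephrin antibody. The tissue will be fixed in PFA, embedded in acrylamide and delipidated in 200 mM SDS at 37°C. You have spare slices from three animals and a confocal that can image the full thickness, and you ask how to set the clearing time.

That time is your equivalent of nick strength or mineral concentration, and glomeruli labeled at the center are your product. Waiting for perfect transparency could cost you some of them, giving an undercount. Nothing here corresponds to pairing unequal nicks, so you will need a simple series of exposures.

In brain sections of this thickness and preparation, antibody labeling can peak after one to two days and lose depth by three, probably as epitopes are damaged. Even for brain, labs disagree, and for kidney it is only a suspicion.

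Clear your spares for one, two, three and five days. Stain for just 18–24 hours to expose differences, and image all alike. In each plane, subtract background from the glomerular signal, then compare brightness and the depth where it drops by half. Extend the series if labeling is still improving. Otherwise take the best time, and confirm that your full staining period reaches the center.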